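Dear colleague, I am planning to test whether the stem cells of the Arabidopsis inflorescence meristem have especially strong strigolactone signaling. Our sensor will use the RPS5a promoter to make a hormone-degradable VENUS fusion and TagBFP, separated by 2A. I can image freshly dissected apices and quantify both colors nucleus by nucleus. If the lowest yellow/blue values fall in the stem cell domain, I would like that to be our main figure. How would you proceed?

Start making a degron-free companion line now, because that figure cannot carry the claim alone. With your promoter and colors, the ratio is lower at the meristem center even without a degron. The reason is unknown, and whether your fusion behaves likewise is unsettled, so a central minimum would prove neither signaling nor artifact.

Keep the promoter, fluorophores and linker identical, send both proteins to the nucleus, and verify expression in the generation you use. Acquire and process the two lines alike, measuring one cell layer and registering the apices on a CLV3 marker. Divide each image's ratios by their mean and show the maps together. Any dip will survive that scaling. Also check that strigolactone treatment lowers the sensor's ratio without shifting the companion's.

You can read the sensor directly wherever the companion is uniform. Expect it to dip over the stem cells, though. If it does, make this your main claim only once an independent signaling readout agrees, and don't count hormone concentration alone as confirmation.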